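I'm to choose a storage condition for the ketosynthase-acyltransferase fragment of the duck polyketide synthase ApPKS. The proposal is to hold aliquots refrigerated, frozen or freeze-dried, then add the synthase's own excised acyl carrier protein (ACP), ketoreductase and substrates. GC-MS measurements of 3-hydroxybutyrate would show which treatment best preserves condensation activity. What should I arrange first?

I must get *E. coli* ACP. It gives condensation product with separated ApPKS domains, whereas the duck carrier loads but gives nothing detectable, so every treatment would look ruinous.

Using fresh enzyme, I'll compare both carriers at matched active-form concentrations, include a catalytically dead ketosynthase control, and verify loading and ketosynthase priming by mass spectrometry. If those falter, I'll first try extra active acyltransferase or preloaded carrier. Two blanks despite functioning ketoreductase would make me suspect the fragment and try intact enzyme. I'd keep any native carrier that worked, but this comparison gets bacterial ACP.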